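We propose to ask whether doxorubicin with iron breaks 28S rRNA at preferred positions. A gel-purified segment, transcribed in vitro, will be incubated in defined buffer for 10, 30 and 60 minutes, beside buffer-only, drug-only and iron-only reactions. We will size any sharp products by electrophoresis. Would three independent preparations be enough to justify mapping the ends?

Review. Stray RNase is the standard concern, and the matched control reactions would expose it.

Inferring specificity from neat bands did give me pause, since living stocks can impose their own traits on a result. One standard Neurospora isolate, probably through a gene defect, largely lacks that fungus's usual mutation of duplicated DNA, and so misrepresents its species. In drug-treated cultures, the hidden contributor can be Mycoplasma, which can substitute discrete rRNA bands for the usual diffuse breakdown. But that effect needs infected cells, and this RNA is both made and treated without any cells.

Three preparations are reasonable for this qualitative question. Proceed as written, and map the products that recur at the same sizes, accumulate with time and exceed the controls.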